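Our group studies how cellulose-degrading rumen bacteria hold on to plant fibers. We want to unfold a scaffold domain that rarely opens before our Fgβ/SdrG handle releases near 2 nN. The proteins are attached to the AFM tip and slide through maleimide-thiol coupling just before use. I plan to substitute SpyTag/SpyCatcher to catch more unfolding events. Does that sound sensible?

I would keep Fgβ/SdrG, since the substitution may cost you force. Reversible binding lets anchors be stretched repeatedly, which probably strengthens them by promoting hydrolysis of their succinimide rings. A SpyCatcher tether gets one pull, with those rings still closed and weaker. If you must switch, try opening the rings on both tip and slide in mildly alkaline buffer after coupling, and confirm that your scaffold still folds. Neither the explanation nor the remedy is firmly established, so first compare treated and untreated detachment forces at matched loading rates.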